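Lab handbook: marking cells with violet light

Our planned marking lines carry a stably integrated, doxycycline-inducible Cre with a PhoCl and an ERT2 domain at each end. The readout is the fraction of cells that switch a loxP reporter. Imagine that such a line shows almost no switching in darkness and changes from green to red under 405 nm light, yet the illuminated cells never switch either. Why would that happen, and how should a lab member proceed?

This behaviour is established in HEK293T cells, and it persists when 4-hydroxytamoxifen drives the fusion into the nucleus. Its cause is unknown. Perhaps too few molecules break at both PhoCl sites, leaving Cre obstructed by the remainder. Or the enzyme may be too weak, since the version known to fail lacks Cre's first 16 residues. Neither idea has been tested, but the replacement below covers both.

1. Set up untreated, light-only, doxycycline-only and doubly treated wells, plus constitutive Cre. These separate the light response from leak and reporter faults.

2. Induce for about 24 hours, change the medium, and apply three 30-second pulses of 405 nm light at 0.5 mW/mm², spaced by four hours. This is a usable schedule, not an optimised one.

3. Inspect the colour at once, because red disappears within minutes. If expressed PhoCl fails to convert, correct the illumination, which every layout depends on.

4. Measure switching five to six days after induction. If constitutive Cre fails, attend to the reporter or delivery, since a new cage fixes neither. If both checks pass but light adds nothing to a low background, rebuild. This outcome does not distinguish between the explanations above. Keep any line that gives enough switching over doxycycline alone, as rebuilding may add leak.

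5. Construct Cre-PhoCl-ERT2-ERT2 from full-length Cre, leaving its N-terminus free and putting a flexible seven-residue glycine-serine linker between the anchors. One cleavage then removes both. This design recombines after illumination in HEK293T cells.

6. Sort low expressers before introducing the reporter. The second ERT2 reduces leak without abolishing it, and high expressers give at best about twice as much switching in light as in darkness.

7. Titrate doxycycline, starting at 2 and 10 nM. Both leak and induced switching decline with expression, so adopt the lowest dose that marks enough cells.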